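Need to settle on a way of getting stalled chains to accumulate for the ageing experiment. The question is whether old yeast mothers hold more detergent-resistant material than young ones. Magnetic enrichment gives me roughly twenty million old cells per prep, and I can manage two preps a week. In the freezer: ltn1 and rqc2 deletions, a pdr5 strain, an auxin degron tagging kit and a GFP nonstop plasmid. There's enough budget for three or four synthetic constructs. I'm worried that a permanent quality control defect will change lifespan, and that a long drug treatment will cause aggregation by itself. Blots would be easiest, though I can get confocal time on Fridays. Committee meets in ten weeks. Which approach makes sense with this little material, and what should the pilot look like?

I'd use a stalling reporter with no lysines for Ltn1 to ubiquitylate. Its chains get CAT tails and can aggregate in wild type, so you need neither a quality control defect nor proteasome inhibition. Use an HA-tagged Protein A ZZ domain with every lysine changed to arginine (yeast-preferred codons, lysine-free junctions), followed in frame by a hammerhead ribozyme and GFP. The cleaved mRNA stalls ribosomes without a poly(A) tail to encode lysines. Don't just strip the lysines from GFP, which then accumulates poorly and may show no aggregates.

Order four constructs: with and without lysines, each with and without a stop before the ribozyme. Make them estradiol-inducible so cells age without the reporter. Induction after enrichment measures how readily old cells aggregate stalled chains, so also sample cells induced throughout to see what builds up.

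In weeks one to four, work out detection in young cells, since a short induction may not give enough signal. The two stop controls should give similar bands. Look for a tailed smear just above the monomer and a much slower aggregate smear, scoring them separately. Both should vanish in rqc2Δ. Use your nonstop plasmid in ltn1Δ as a positive control. Try two, four and six hours of induction, and titrate down to five million cells per condition.

Twenty million cells should give roughly 100 µg of protein, enough for several lanes. Bead-beat in about 100 µl, clear at only 1,000 g for five minutes, and blot with the stacking gel attached. A cellulose acetate filter trap in 2% SDS is worth trying alongside, as it concentrates the signal. Normalise to total reporter, because old cells are larger and may induce differently.

In weeks five to eight, aim for at least three independent preps, each split with and without inducer, alongside young cells put through the same labelling and handling. Fix a few for Friday imaging of bud scars and foci, using anti-HA because stalled chains lack the GFP. That leaves two weeks for repeats.

As a backup, put the auxin degron on Ltn1 now and deplete it for a few hours after enrichment, using your GFP plasmid and confirming depletion in old cells. TIR1 F74G leaks less and works with about 1 µM 5-Ph-IAA. If neither works by week four, use ltn1Δ and match ages by scar count. If blots are too faint, lead with imaging, bearing in mind that foci alone don't establish detergent resistance.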